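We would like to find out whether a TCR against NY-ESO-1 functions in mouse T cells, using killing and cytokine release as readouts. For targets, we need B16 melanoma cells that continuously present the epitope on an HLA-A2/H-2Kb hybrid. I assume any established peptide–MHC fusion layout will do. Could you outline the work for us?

The layout can decide your answer. In exactly this system, single-chain trimers pairing mouse β2m with Y84A or a disulfide trap elicit nothing from T cells fully able to kill peptide-pulsed targets.

Build the one that does elicit killing and cytokines. It runs from the human β2m leader through the epitope, a cysteine-free glycine-serine linker of 15 residues, mature human β2m and a second glycine-serine linker of 20, to the membrane-bound heavy chain (HLA-A2 α1/α2, H-2Kb α3). Position 84 remains tyrosine, and the chain carries H74L, both numbered on the mature protein. Treat this as a package, since the contribution of each feature is unsettled.

Next, confirm human β2m on the surface and make an irrelevant-epitope control.

Should your T cells not respond, test them side by side on trimer cells and on untethered-hybrid B16 loaded with 10 µM NY-ESO-1 C9A peptide. Use IFN-γ-pretreated targets throughout and a 2:1 effector-to-target ratio. When specific killing is limited to the loaded cells, spend your effort on the construct.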